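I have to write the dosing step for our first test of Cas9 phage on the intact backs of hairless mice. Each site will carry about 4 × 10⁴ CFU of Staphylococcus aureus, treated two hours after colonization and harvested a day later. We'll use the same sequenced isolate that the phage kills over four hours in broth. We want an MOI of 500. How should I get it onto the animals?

Anyone would ask whether the strain is susceptible, but we're using the isolate that already dies in broth.

What broth has been supplying unnoticed is hours of steady conditions. An agent that has to be assembled inside its target depends on those conditions well after delivery, and can seem inert without them. On a mouse's back, a little buffer evaporates in some 15 minutes. The phage may have attached by then, yet killing can be undetectable even at an MOI of 500, probably because the bacteria need to stay hydrated to make Cas9 and its guide. I'd be recording a vehicle failure as a construct failure.

So I'll specify hydrogel, sterile and free of antimicrobials, once I've shown that it preserves the phage and doesn't kill the isolate. Each site needs 2 × 10⁷ particles, or 10 µL at 2 × 10⁹ per mL, stirred gently into about 40 µL of gel just before use. I'll spread it over the entire patch under anesthesia, leave it wet, and let each mouse wake alone away from loose bedding. Non-targeting and phage-free groups get identical gel. If pilot sites dry or are groomed clean within four hours, I'll add a non-absorbent cover to all groups and recover bacteria from the covers too.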